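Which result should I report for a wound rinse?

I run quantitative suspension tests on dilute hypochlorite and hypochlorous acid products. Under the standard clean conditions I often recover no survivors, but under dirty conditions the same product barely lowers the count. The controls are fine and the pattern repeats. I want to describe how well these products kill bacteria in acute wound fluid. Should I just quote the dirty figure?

Add a condition containing final concentrations of 2 g/L peptone and 0.3 g/L albumin, and base your estimate on that. Report your two existing figures beside it.

With chlorine, the kind of organic matter counts for more than the amount of protein. Exudate contains breakdown products that seem to react more readily than albumin, so clean conditions can overstate killing by several logs. Dirty conditions can understate it even at a realistic protein level, probably through quenching by erythrocytes.

The peptides go in with the bacteria. Replace your diluent with sterile pH 7.2 broth made from casein peptone (15 g/L), soy peptone (5 g/L) and sodium chloride (5 g/L). Use suspension, 3 g/L bovine serum albumin and product in a 1:1:8 ratio, letting the first two stand together for two minutes. Stop aliquots with neutralizer at 1, 5 and 15 minutes to distinguish delayed killing from lost activity.

The evidence is thin and does not cover biofilms, bleeding or undiluted exudate, and the recipe may underestimate activity in chronic wound fluid. If you can obtain acute exudate, test it in the albumin's place with cells in standard diluent. Choose a product that kills only partly, because total kill conceals disagreement.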